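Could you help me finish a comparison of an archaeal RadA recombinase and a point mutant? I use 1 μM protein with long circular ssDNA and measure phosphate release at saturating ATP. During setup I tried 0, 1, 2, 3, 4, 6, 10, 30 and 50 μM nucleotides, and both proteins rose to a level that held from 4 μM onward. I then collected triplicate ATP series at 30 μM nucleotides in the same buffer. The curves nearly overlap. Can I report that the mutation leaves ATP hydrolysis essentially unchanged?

Yes, provided the fitted values are precise enough. Generous DNA becomes a problem when an enzyme's rate passes through a maximum and then drops. Human RAD51 behaves that way, so its wild type can resemble a sluggish variant at high DNA ratios. Your setup series covered the low ratios where such a peak would appear, and both proteins simply leveled off. At 30 μM nucleotides, each is fully activated, and you can analyze the data you have.

1. Convert the readings to phosphate using standards in your reaction buffer. Subtract an enzyme-free blank at every ATP concentration, since ATP contributes background phosphate, particularly in warm reactions.

2. Take slopes from the linear portion of each time course, before more than about a tenth of the ATP is consumed.

3. Fit each replicate directly to v = kcat[E][ATP]/(Km + [ATP]), using 1 μM for [E]. Make sure that the ATP range brackets Km and that the residuals show no pattern.

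4. Calculate mutant-to-wild-type ratios for kcat, Km and kcat/Km, with confidence intervals. Give this the most attention, because a claim of similarity requires intervals that exclude any difference you would consider meaningful. A nonsignificant test alone is insufficient.

5. Confirm that both stocks were quantified by the same procedure, and say whether the triplicates came from independent purifications.

6. Present the ATP curves with the buffer, temperature and DNA concentration. Include your setup series, with its DNA-free rates, as the justification for that concentration.

If the ratios lie tightly around one, write that the mutation has no appreciable effect on steady-state, ssDNA-stimulated ATP hydrolysis under these conditions. You have no reason to repeat the kinetics with less DNA. Any statement about strand exchange would need its own assay.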